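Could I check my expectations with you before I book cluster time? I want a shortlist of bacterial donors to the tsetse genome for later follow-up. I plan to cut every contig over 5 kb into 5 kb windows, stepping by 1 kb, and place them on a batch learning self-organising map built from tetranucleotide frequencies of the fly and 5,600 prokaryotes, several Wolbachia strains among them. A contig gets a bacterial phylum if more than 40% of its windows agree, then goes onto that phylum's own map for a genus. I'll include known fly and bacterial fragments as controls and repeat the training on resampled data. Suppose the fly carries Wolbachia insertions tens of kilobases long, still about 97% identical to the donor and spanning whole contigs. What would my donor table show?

The step your controls can't see is what happens to bacterial DNA after it enters the fly. Known bacterial fragments could classify perfectly while real insertions had drifted towards host composition, so that the map missed or misassigned sequence that alignment would find.

At 97% identity, though, there has been little room for drift. A 3% substitution rate alters roughly 11% of tetranucleotide positions, and those changes are spread across many words, with gains partly cancelling losses. A 5 kb window averages about 20 counts for each of the 256 words, with sampling noise of roughly four or five counts. The substitutions would move a typical count by only about two. These windows should therefore mostly fall within the scatter of genuine Wolbachia windows, and you have several strains to define that territory on both maps. Because the insertions span whole contigs, no fly flanks dilute the vote, and at least 60% of the windows would have to go astray to lose the phylum call. That is unlikely here, although it could happen with much older insertions.

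The other route to a misleading table is chance resemblance. Both the fly and Wolbachia are AT-rich, but tetranucleotide patterns carry much more than base content, so they should separate. Unusual fly repeats that your controls don't represent could still land among other AT-rich bacteria, and even a low error rate across a whole genome would add some spurious donors. That would lengthen your shortlist without removing Wolbachia.

I expect your table to show Wolbachia, under Proteobacteria, with most of those insertion contigs correctly assigned. It need not be the top row, and other genera will be candidates until your follow-up checks them by alignment and separates integration from symbiont DNA in the assembly. For a shortlist, the plan is sound, and I would book the time.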